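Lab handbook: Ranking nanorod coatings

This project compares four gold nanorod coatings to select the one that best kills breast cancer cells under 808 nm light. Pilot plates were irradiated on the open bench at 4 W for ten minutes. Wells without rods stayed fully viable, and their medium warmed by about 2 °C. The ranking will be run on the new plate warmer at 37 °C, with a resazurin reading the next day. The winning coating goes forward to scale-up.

Reset the laser power before ranking anything. At 37 °C, cells without particles may tolerate only a third to a fifth of their bench power. Expect 4 W to kill cells by itself, which could make all four coatings look equally good.

1. Set aside the estimate of 37 + 2 = 39 °C. A thermal dose based on it can falsely predict safety. The illuminated cells may be hotter than the bulk medium, and a warm start leaves little room before damage at 41–45 °C.
2. Expose rod-free cells at 37 °C to 0, 0.4, 0.8, 1.2, 1.6 and 2 W. Starting at a tenth of the old power matters, because a series starting at a third may contain no safe setting. Use the final plate, volume, warmer and exposure time, since these affect heating.
3. After 24 hours, calculate viability as (irradiated signal − blank) / (unirradiated signal − blank). Hold the unirradiated wells on the warmer equally long so that only the light differs.
4. Count cells and stain for death, because wells can lose cells without showing dead ones.
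5. Choose a power below the first decline, requiring, for example, 90% viability across three experiments. Titrate any additional cell lines too, and follow the most sensitive.
6. Find a concentration at which all four preparations are harmless in the dark. Load the cells and wash away unbound rods, which would otherwise heat the medium.
7. Run untreated, laser-only, rod-only and combined wells. Rank coatings by survival in the combined wells only if the other groups remain healthy.
8. Record starting temperature and irradiance (power / beam area) so that the ranking can be repeated.

The size of the drop rests on limited evidence, and its cause is unsettled. Your own titration decides the working power.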